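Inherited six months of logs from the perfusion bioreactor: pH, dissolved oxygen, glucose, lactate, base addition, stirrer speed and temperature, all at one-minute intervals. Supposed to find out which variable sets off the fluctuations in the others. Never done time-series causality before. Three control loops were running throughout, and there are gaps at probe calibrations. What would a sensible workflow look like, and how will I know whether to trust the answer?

I'd start with plots of individual episodes, then use conditional Granger causality as a check. My first suspect would be a control loop, since poor tuning or pump dosing often causes oscillations. Feedback makes influence run both ways, so look for the loop where trouble starts.

1. Gather the context. Get setpoints, controller settings, gas flows, perfusion rates and media changes, because the cause may be unlogged. Check whether glucose and lactate were really measured every minute, as interpolated or compressed values create false lags.

2. Split the data at calibrations. Drop about 30 to 60 minutes afterwards for settling, and never interpolate across these gaps. Convert cumulative base to a rate, remove slow trends and analyse growth and steady operation separately.

3. Plot ten to twenty episodes. Note what moves first and in which direction. Assuming stirring controls oxygen, oxygen falling before the stirrer speeds up suggests a disturbance being corrected, while steady cycling of both suggests tuning. Watch the actuators closely, because good control hides disturbances in the controlled variable.

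4. Fit the model. Use a vector autoregression in statsmodels on stable stretches of a few days, choosing lags by BIC up to about 60 minutes and checking that little residual autocorrelation remains. Repeat with 15-minute averages for slower metabolic effects. PCMCI in Tigramite is a good alternative if gaps are frequent, as it supports masking.

5. Rank links by improvement in held-out prediction. With this much data, nearly everything will be significant.

Trust the result if it recovers your known control connections without many implausible extras, repeats across months, survives changes in lag and disappears when you pair the supposed driver with other days' data. Effects faster than a minute, which can include stirring on oxygen, may have no resolvable direction.

If the network stays dense after ranking, consider nonlinear responses such as on/off dosing. A linear model may use other variables as proxies for these, creating false links elsewhere that still pass the other-days test. This varies between systems, so check a few stretches with a nonlinear method, such as PCMCI with CMIknn, and treat strong disagreement as unresolved.

The decisive test is a small, approved setpoint step or gain reduction in the suspect loop. If the fluctuations shrink or change period after retuning, you have probably found the source. If you can't intervene, look for past tuning changes in the logs as natural experiments.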